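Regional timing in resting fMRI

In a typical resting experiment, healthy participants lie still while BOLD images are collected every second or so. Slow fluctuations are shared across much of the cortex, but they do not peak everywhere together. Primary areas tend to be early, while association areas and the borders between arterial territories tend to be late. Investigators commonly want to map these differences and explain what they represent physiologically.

Such maps resemble perfusion maps, which invites reading them as blood travel times. Yet arterial arrival differs by only about half a second, while local hemodynamic response timing varies by seconds. A region that is one second late is most likely slower to respond, perhaps because its small vessels are sparser. The decisive test is whether the pattern appears when the trigger does not travel.

1. Filter to 0.01–0.1 Hz and upsample to about 0.2 seconds. For each voxel, find the τ within ±6 seconds that maximizes corr[voxel(t+τ), reference(t)], using the gray matter mean as reference.
2. Retain peaks above about 0.3, checking this threshold against an autocorrelation-adjusted null for the scan length. Chance correlations create false paths.
3. Where possible, drive visual cortex synchronously with a wide-field reversing checkerboard, 6 seconds on and 24 off. Map lags against the activated region's mean.
4. Given extensive resting data, extract networks by spatial followed by temporal independent component analysis. Map lags against each network's own time course. Small networks may span too little lag to help.
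5. Center each map, correlate it with the global map over shared voxels, and test z = atanh(r) across runs or participants. Aligning network offsets to the global map can inflate composite agreement.

Agreement shows that the pattern can arise without travel. Because network signals carry similar delays, global signal regression is insufficient, even with voxelwise shifts. Before inferring neural propagation, correct regional timing using the global lag map as an approximation.

Direct evidence is limited, centers on visual cortex, and varies between labs, so run these checks on your own data. Arrival and response probably covary, and lag alone cannot separate them. Transport still matters in veins and sinuses, arterial disease can prolong both delays, and the global signal may be partly neural. Describe cortical lags as most likely reflecting regional differences in hemodynamic response timing.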